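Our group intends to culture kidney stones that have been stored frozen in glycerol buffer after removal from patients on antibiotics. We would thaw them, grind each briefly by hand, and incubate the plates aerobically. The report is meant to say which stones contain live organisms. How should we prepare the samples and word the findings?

Swap the grinding for a single 15-second run in a metal-bead beater, using 1 mL of sterile 30% glycerol in phosphate-buffered saline. A quick grind fails to detect roughly a quarter of beating-positive stones, some of them heavily colonized. You can safely write that beating detects more positive stones than brief grinding, and that low counts are a likely contributor to the misses. Asserting that it works by freeing trapped microbes, or that it outperforms thorough grinding, would overreach. Beat every stone, and report negatives as "no aerobic growth detected."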